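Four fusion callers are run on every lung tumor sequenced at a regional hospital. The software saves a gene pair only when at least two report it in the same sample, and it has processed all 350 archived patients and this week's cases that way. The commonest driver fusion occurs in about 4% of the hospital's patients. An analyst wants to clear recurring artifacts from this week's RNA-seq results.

Most people would divide the patients carrying each saved pair by 350 and remove pairs above about 10%, sparing known pathogenic fusions. That is right here. A pair's count is its true detections plus its false ones. When any single call counts, one noisy program can swell the second term until a real driver crosses the cutoff. These records already required agreement within a sample, so solitary errors contribute nothing. With the commonest driver well below 10%, the analyst can count and filter as usual.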